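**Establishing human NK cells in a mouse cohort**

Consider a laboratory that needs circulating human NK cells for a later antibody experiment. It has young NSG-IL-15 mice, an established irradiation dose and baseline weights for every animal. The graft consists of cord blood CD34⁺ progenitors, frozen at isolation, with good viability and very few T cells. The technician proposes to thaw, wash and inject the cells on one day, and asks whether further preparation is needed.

The preparation a graft needs depends on its identity and culture history. Mature NK cells expanded on feeders with IL-15 and IL-21 can cause abrupt, donor-dependent weight loss in the first two days after entering an irradiated IL-15 transgenic mouse. Grafts of that kind are washed and kept without cytokines for their last two to four days so that they arrive less activated.

Here the graft is made of uncultured progenitors. Its NK cells will develop inside the animal over weeks, and no expanded effector population is being injected. A cytokine-free interval would have nothing to correct and would risk losing progenitors.

The technician should therefore proceed as proposed. Thaw the vial quickly, dilute it gradually, wash the cells and count those that are viable. Inject the laboratory's established dose intravenously at its usual interval after irradiation. Follow weight and condition against approved humane endpoints, since irradiation can itself make mice unwell. Before assigning animals to the antibody experiment, confirm human CD45⁺CD56⁺ cells in their blood and balance the groups by engraftment.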